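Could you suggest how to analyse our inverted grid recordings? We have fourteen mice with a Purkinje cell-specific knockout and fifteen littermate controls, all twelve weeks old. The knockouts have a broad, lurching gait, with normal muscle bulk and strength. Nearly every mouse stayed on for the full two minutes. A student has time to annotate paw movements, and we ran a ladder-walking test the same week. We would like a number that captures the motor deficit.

Most people would start by counting lost footholds as mistakes, which could make your controls look impaired. Healthy mice often hang by their forelimbs while climbing, whereas ataxic mice tend to stay anchored.

Give your student coded videos. Have them count hindpaw releases with the forepaws holding, provisionally scoring more as better. Keep missed grasps and immediate falls separate. Count and time pauses too, scoring more as worse. Try a one-second minimum, since three seconds could miss many.

Support comes from just one model, so check within each genotype that releases accompany cleaner ladder crossings.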